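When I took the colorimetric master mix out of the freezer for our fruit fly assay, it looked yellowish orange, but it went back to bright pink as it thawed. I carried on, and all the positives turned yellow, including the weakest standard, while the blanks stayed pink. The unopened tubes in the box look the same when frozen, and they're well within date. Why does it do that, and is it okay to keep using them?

Yes, keep using them, as that colour change is normal for phenol red mixes. When ice forms, the salts and other ingredients become concentrated in the remaining liquid, shifting the pH around the dye. The mix is deliberately only weakly buffered, so it readily turns yellow or orange, then recovers on thawing. Your weakest standard and clean blanks show that it's working properly.

Just thaw it fully, mix well to redissolve any precipitate, and check that it's pink before use. Keep the caps tight and avoid storing it on dry ice, because absorbed carbon dioxide acidifies it. I'd only set a tube aside if it stayed orange or yellow once thawed and mixed.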